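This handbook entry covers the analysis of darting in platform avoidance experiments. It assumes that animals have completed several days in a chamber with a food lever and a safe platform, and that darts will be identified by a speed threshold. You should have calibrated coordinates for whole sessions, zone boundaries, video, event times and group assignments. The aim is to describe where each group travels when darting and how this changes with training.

1. **Detect darts and join fragments of the same movement.** A gap under 0.8 s is a reasonable joining rule. Record counts, speed and duration now, because the slower frames added next would distort the kinematics.

2. **Extract the track from 1 s before onset to 1 s after offset.** This is the critical step. Animals set off before reaching threshold and keep moving after dropping below it, so the dart alone may contain neither origin nor destination.

3. **Classify the dart and the longer trajectory separately.** Use platform, lever, both or neither, allowing neutral floor within any category. A change from platform to both exposes travel that would otherwise pass for activity at the platform.

4. **Color the portions before, during and after each dart differently.** The plots reveal where the fast portion lies along the route.

5. **Test the margin.** Evidence for exactly 1 s is limited. Adjust it to where dart-aligned speed regains baseline, verify it on video, and repeat at half and double the value to see whether conclusions hold.

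6. **Run a control for window length.** Longer tracks touch more zones regardless of darting, so sample dart-free windows of equal length from the same animal, cue period and starting zone. Flag overlaps with shocks or neighboring darts, which can introduce other movements.

7. **Model each classification.** Use a multilevel multinomial regression, log[P(category)/P(neither)] = group × day + animal-specific intercept and day slope. Compare predicted probabilities, because coefficients can mislead when one group rarely falls in "neither."

8. **Report the two analyses together.** Dart labels locate fast movement, while trajectory labels describe routes. A group difference in one need not appear in the other.

9. **Check direction and apparatus before interpreting.** Movement toward safety requires the order of visits, since "both" has no direction. Unequal chambers or platforms can create group differences by themselves.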